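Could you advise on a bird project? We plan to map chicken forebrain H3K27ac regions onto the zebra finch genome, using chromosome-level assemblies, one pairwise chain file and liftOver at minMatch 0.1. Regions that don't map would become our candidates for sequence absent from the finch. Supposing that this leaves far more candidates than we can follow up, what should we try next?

Before ranking them, notice that a region gets onto your list just by escaping one procedure. Programs that compare huge sequences can't try every possibility, so they begin from promising anchors and throw out weak-looking results. Each choice of rules sacrifices some true matches, and a list of leftovers collects those along with the real absences.

Your chain file records one such set of choices. Between human and mouse, even lenient liftOver leaves behind many regions that another pipeline aligns. I suspect the same in your birds, in which case you'd spend effort on supposed losses that are still in the finch genome. I wouldn't borrow a correction factor from mammals.

Test it with a multispecies alignment containing both birds, after reading its methods to make sure it wasn't derived from your chains. Convert to its assemblies and look up the whole region set, treating one chicken base aligned to a finch base as enough. Count the regions placed by both sources, by each alone and by neither, since matching totals can conceal different omissions. If I'm right, some candidates should turn up between the expected flanking genes.

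Keep as non-alignable only those that defeat both sources. If no independent alignment is available, call your list "not mapped by liftOver" and describe its size as a probable overestimate.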